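In perirenal fat explants from young adult male rats on a 12-hour light, 12-hour dark cycle, the response to angiotensin II depends on collection time and feeding. The hormone lowers lipoprotein lipase (LPL) mRNA in fat taken from freely fed rats 6 or 12 hours after lights-on, but not detectably in fat taken at lights-on or mid-dark. A 12-hour fast removes the response even at the six-hour point. Collecting at lights-on or fasting the donors can therefore make an active hormone look inactive.

In isolated visceral fat cells, the suppression requires phospholipase C β4 (PLCβ4). In the tissue, this protein peaks in the second half of the light phase and falls with fasting. Low PLCβ4 is the likely reason that fat fails to respond, but LPL might instead be too low to fall further, or the pathway might be blunted downstream. These steps apply in any of those cases.

1. Leave food available overnight and until euthanasia.
2. Collect fat 6 hours after lights-on, which is 13:00 if lights come on at 07:00. Collecting 12 hours after lights-on also works for mRNA. Whether intermediate times work, including mid-morning, isn't established.
3. Keep any preculture the same length throughout. Whether collection time still matters after about two days in culture is unclear.
4. Split each rat's fat between vehicle and treatment, and include 1 µM angiotensin II for 12–24 hours as a reference. This dose far exceeds circulating levels.

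To keep another collection time, check it first. Collect fat from several fed rats at that time and six hours after lights-on. With identical preculture, give each rat's explants vehicle or 1 µM angiotensin II for 12 hours, then compare LPL mRNA suppression directly between times. This shows whether timing matters, but not why. If both show clear, similar suppression, keep your schedule. If the six-hour fat responds better, switch. If neither responds, check food access, depot, peptide and explant health before calling the hormone inactive.

The hormone also lowers LPL protein in fat collected at six hours, but not detectably at mid-dark. The timing effect isn't established for enzyme activity, other depots, females, other species or living animals. Keep depots separate, because angiotensin II raises LPL in inguinal subcutaneous fat.

If your question concerns fasted or lights-on fat, collect in that state, but run fed six-hour fat alongside to show that the assay works. If your fixed schedule already gives reproducible suppression, keep it. Otherwise, collect from fed rats six hours after lights-on.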